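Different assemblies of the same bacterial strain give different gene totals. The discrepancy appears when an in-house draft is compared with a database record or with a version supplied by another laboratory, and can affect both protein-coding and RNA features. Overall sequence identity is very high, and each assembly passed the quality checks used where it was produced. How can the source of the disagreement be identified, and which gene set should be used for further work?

The likeliest cause is a difference in annotation software or counting rules. The quickest test is to reannotate every assembly with the same pipeline, version, database and settings, using Bakta or PGAP. If the totals converge, annotation was responsible, and any remaining difference lies in the sequences.

Compare protein-coding genes, pseudogenes, tRNAs and rRNAs separately, then consider these causes in order:

1. Annotation rules differ. Pipelines disagree about short proteins, pseudogenes and noncoding RNAs, and even the GenBank and RefSeq records of one assembly can differ. Count the same feature types by unique locus tag.

2. A draft is fragmented or has collapsed or lost repeats. Short reads merge rRNA operons and insertion sequences, while contig breaks split genes. Tandem tRNA arrays and the tRNAs in rRNA operons can vanish altogether, especially with unpaired reads and when only contigs ordered against a reference are kept, so a nearly full-length draft can lack many tRNAs. Look for discrepancies in gaps, at contig ends or at multiples of normal read depth. Long reads resolve most of these, whereas more of the same short reads will not.

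3. Small indel errors have broken genes. An excess of pseudogenes and shortened proteins suggests this, especially in older long-read assemblies. Polish with accurate short reads and reannotate.

4. The files include different material. Check for omitted plasmids or unplaced contigs, contaminant contigs, duplicated circular overlaps and different contig length cutoffs, then standardise them.

5. The stocks really differ. Plasmid loss, prophage excision and deletions all occur during passage. A real loss of unique sequence shows no coverage when that stock's reads are mapped to the fuller assembly, and a chromosomal deletion also gives reads spanning the new junction.

To locate the disputed genes, cluster the new annotations with Panaroo and align the assemblies with MUMmer. High identity describes only the aligned regions, and completeness scores rely on single-copy markers, so both can miss these problems. Settle important cases by PCR and Sanger sequencing.

For further work, use the most complete, well-polished assembly that agrees with reads from your own stock, usually the closed RefSeq record plus any verified differences. For comparisons between genomes, use uniformly reannotated sets. Record the accession and annotation version, and keep a table linking old and new locus tags.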